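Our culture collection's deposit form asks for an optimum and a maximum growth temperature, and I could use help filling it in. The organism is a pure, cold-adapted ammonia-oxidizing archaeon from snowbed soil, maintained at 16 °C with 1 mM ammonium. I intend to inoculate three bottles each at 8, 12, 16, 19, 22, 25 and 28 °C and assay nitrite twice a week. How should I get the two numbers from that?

Most people would enter the temperature of the steepest curve as the optimum and the warmest one yielding nitrite as the maximum. Both entries can be too high. In pure culture, a cold-adapted soil archaeon can be fastest at a temperature where it then loses speed with every transfer, and a few degrees above that it can almost stop after one.

Run your bottles as planned, dark and unshaken, and take each rate from the straight part of ln(nitrite) against time. Then carry the fastest set and the next warmer set into fresh medium, each at its own temperature. Mix well and transfer 20% v/v when nitrite reaches 600–700 μM. Budget for three passages in total to begin with, although that does not prove lasting stability.

Strike out any temperature where rates keep dropping, and passage the next cooler set if both fail. The optimum can move down by about 3 °C. On the form, enter the fastest temperature with steady rates as the optimum, and give the warmest with steady rates as the highest confirmed growth temperature.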